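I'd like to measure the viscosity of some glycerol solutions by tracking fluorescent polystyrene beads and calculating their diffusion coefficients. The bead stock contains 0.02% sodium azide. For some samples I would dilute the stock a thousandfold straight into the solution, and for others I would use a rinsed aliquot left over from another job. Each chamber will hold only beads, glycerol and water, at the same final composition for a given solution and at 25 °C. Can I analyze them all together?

Yes, combine the replicates for each solution and use the ordinary calculation.

The way azide is delivered matters when it is being used to deplete ATP in living cells. In glucose-grown budding yeast, adding 0.02% directly slows the GFA1 messenger RNA particle and the POA1 chromosome locus about twice as much as giving it after a sugar-free wash. Such experiments need one fixed procedure with its own azide-free control.

Your chambers contain no cells. The azide is there to stop things growing in the stock bottle, and the beads move by thermal motion. Whatever lies behind the yeast difference, it involves a living cell's response, and your samples have no metabolism or cell interior to disturb.

Fit the two-dimensional mean squared displacement to 4Dt, where D is the diffusion coefficient and t is the lag time. Then calculate viscosity as kT/(6πrD), with Boltzmann's constant k, absolute temperature T and bead radius r. Go ahead with both the rinsed and the unrinsed beads.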